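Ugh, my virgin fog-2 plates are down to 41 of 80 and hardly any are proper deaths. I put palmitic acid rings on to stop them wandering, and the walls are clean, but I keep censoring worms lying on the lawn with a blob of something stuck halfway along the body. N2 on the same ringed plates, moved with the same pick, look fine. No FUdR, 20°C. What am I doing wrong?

Probably nothing. A blob at midbody is most likely gonad or gut pushing out through the vulva. Virgin fog-2 females can lose over half their number this way, possibly because they accumulate unfertilized oocytes, and your healthy N2 argue against the rings or pick being the main cause. Not every lab sees this much rupture, so confirm it in yours.

Look at ten under high magnification and nudge the blob. Tissue continuous with the body means rupture, while a small, firm bump is a protruding vulva. Material that comes away from an intact worm is probably expelled oocytes or bacteria. Only rupture is a usual reason to censor, so you may be discarding usable animals.

For this run, keep affected worms, note when the blob appears and follow them until they stop responding to touch. Analyze with ruptures censored and again with them counted as deaths, and report the frequency, since late rupture can be part of aging.

Next time, plan for only 40 to 45% to die of old age, so start about 200 to finish with 80, adjusting to this run's final tally. Virgins have no progeny to escape, so transfer only as often as food and matched handling require, lifting from underneath with a dab of bacteria. Include a few unringed plates in case fog-2 is unusually sensitive. If the losses are unworkable, thaw a fresh stock or try another feminized strain, such as fem-1(hc17) raised at 25°C with matched controls, though either may share the problem.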